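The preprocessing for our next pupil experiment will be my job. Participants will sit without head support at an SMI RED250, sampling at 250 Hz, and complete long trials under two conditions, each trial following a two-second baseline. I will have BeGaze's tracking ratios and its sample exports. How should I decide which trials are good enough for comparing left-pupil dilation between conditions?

My instinct is to sort by tracking ratio, but that percentage doesn't count blinks as lost. In head-free RED250 data, long stretches without a pupil carry blink labels, so many damaged trials pass. Even an almost perfect score can conceal the absence of roughly a third of one eye's signal. Raising the cutoff won't protect me.

I therefore need the left eye's timestamps, diameters and event labels before any smoothing or interpolation. Coverage is the number of samples with a positive diameter and no blink label, divided by 250 times the duration in seconds. I'll compute it, along with the longest blink, for every trial and baseline, since spot checks can't speak for the rest.

If ordinary blinks of a few hundred milliseconds explain the difference from the ratio, routine screening and blink removal will do. If I see large shortfalls or multi-second blinks, I'll need extra limits, and these are serviceable even if others might do as well. After an 80% ratio screen, I'll drop trials with a blink over 5,000 ms, a baseline blink over 500 ms, or fewer than 200 valid baseline samples. Then I'll review coverage for accumulated short gaps and report the usable seconds.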